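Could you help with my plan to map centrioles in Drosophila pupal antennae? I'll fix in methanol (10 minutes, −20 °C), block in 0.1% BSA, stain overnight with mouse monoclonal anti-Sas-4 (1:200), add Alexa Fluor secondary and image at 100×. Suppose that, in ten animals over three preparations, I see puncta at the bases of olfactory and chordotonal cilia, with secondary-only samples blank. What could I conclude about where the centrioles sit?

We first need to ask what a Sas-4 spot represents. Sas-4 is a core centriole protein, and methanol fixation generally preserves centriolar staining well. It can also associate with pericentriolar material, but that lies within a fraction of a micrometre of the centriole, too close to change our map at this scale.

Could the spots be something else? Antennal cuticle autofluoresces, and secondary antibodies can stick, but both would show in our secondary-only samples, which are blank. That control doesn't test cross-reaction by the primary. However, an unrelated target would have to form discrete puncta at the bases of two different kinds of cilia, across ten animals and three preparations. That is much less likely than Sas-4 marking the basal bodies from which those cilia grow.

We can therefore reasonably conclude that, at the pupal stage sampled, centrioles sit at the bases of the olfactory and chordotonal cilia, at the distal ends of the sensory dendrites' inner segments, where they serve as basal bodies. Each punctum marks a position and may contain a closely spaced pair, which conventional imaging at 100× won't reliably separate.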